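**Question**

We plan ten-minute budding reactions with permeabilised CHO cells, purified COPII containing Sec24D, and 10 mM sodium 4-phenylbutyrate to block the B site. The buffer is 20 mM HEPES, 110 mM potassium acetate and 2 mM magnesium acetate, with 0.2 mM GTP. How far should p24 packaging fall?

**Best answer**

One background ion outnumbers your drug elevenfold, and at that abundance minor interactions add up. Mass spectrometrists meet this when their buffer salt screens the attractions within certain floppy proteins, expanding the shapes they wanted to measure.

Your abundant ion is acetate, which binds the B-site arginines that recognise carboxylates on export signals and 4-phenylbutyrate. It probably lowers baseline capture and shrinks the drug's effect, by an unknown amount, so you could underrate the inhibitor.

Switch to 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Give the cells their final wash in it, keep the coat proteins in chloride, and add matching NaCl to the controls. Under those conditions, expect p24 packaging to fall by about half.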